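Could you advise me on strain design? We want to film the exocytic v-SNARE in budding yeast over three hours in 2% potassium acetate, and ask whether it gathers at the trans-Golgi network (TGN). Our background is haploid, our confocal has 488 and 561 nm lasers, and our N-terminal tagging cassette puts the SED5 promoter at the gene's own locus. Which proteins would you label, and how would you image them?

Acetate makes most people worry about sporulation, but your haploids won't sporulate.

What needs thought is that you must choose representatives for a condition that reorganises the cell. It's tempting to take whichever ones give the best-known pictures. Yet those pictures depend on how much protein was made and how the cells were living, and when both change, a favourite may show nothing where a close relative shows plenty.

The favourite here is Snc1, whose bright bud outline comes largely from overexpression. From your cassette it is faint even in growth, and in acetate it is diffuse in more than 95% of cells. The handy TGN labels carry a separate risk, since starvation lowers Golgi PI4P and sheds both PI4P sensors and clathrin. You could end up with two featureless channels, and decide that there was neither a gathering nor a compartment to gather at.

Label Snc2. Tagged in just the same way, it behaves quite differently from Snc1 and stays bright on a few enlarged TGN puncta. That is simply an observed fact, with no explanation yet. One N-terminal GFP is enough. For the red channel, use a protein anchored through the bilayer: I'd take Drs2 with three C-terminal mCherry copies, though N-terminally tagged Tlg2 serves for the early TGN.

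Look at growing cells first, where you should find four to six TGN puncta, and then image early and late in starvation, expecting one to three. Take whole-cell stacks about every ten seconds, because the overlap changes. Count the cells with foci in each colour, and then establish in your own strain whether Snc2 and Drs2 coincide.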